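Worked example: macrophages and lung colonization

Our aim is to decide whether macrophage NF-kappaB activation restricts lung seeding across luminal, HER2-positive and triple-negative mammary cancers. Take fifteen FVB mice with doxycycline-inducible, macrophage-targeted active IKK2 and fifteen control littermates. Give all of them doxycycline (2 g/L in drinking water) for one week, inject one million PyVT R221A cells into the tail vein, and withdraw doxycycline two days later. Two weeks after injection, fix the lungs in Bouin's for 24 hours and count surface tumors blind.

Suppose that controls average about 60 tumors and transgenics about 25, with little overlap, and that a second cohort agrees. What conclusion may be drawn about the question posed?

Every counted tumor descends from one cultured line, derived from one polyoma middle T model. The diversity named in the question is therefore lost before injection. Additional mice and a second cohort establish reproducibility for R221A, but the number of cancers sampled remains one. This matters because mammary lines differ widely in their sensitivity to macrophage killing, oxidants and TNF, and in their reliance on macrophages for extravasation. Inflammation that eliminates one line could plausibly spare or assist another. PyVT tumors are generally considered luminal-like, but one line cannot represent even that subtype.

After injection, cells lodge in lung capillaries, where they may die, pass onward, remain dormant or grow. Only visible surface growths reach the final count, so slower growth could resemble reduced seeding. Withdrawing doxycycline at two days concentrates the intervention on the early period, although drug and inflammation take time to clear. Explaining a fall from 60 to 25 by hidden tumors would require a substantial shift in size or location, which is less likely than reduced early establishment and can be checked in sections.

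The supported conclusion is that macrophage-targeted IKK2 activation around the time of arrival reduces lung colonization by PyVT R221A cells by roughly 60% in FVB mice. Whether this holds across luminal, HER2-positive and triple-negative cancers remains unanswered. That requires several independent, subtype-verified models of each class, either FVB-compatible or tested with the transgenes on a matching background, with the tumor model treated as the unit of generalization.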